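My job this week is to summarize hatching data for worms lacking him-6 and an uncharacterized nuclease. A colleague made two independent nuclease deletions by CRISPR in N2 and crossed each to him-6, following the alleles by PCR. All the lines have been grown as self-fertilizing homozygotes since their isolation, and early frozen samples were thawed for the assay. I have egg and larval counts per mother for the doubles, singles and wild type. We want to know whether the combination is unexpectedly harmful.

Hatching counts can reflect a balancer carried by the scored animals' parents, as when mus-81; him-6 looks completely lethal after derivation from nT1. That would be a reason to rebuild a strain by another route. These lines were made by PCR genotyping and kept homozygous, however, so no balancer is involved.

I will do the ordinary analysis. I will calculate hatching per mother, normalize to wild type, and compare each double with the product of its single-mutant values. A shortfall beyond the uncertainty among mothers, for both deletions, will support a synthetic interaction.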